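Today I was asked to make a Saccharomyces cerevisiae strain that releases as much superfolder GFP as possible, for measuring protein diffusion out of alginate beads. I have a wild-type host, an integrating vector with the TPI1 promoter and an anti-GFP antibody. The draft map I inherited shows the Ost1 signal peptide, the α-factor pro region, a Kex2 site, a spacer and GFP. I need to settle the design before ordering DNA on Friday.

The draft looks as though it combines two advantages, but what would the pro region do here? For this GFP, it mostly rescues entry into the endoplasmic reticulum (ER) behind a posttranslational signal. Ost1 is cotranslational, so entry is already handled. Faster ER exit through Erv29 adds no yield, and the hybrid loses more to the vacuole through Vps10, for reasons still unknown. The cost might be around threefold, though that is only inferred.

1. My most important move is to fuse mature GFP directly to Ost1, preserving signal peptidase cleavage. Dropping the pro region, Kex2 site and spacer also avoids incomplete Kex2 and Ste13 processing.
2. I will immunoblot medium and cells from single-copy integrants. The mechanism rests on one reporter and other labs' results are mixed, so I will run the hybrid and the complete α-factor leader alongside, at our intended expression level. The pro region might help an overloaded ER.
3. I will check cleavage by product size, using mass spectrometry if that is ambiguous.
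4. I will image cells before adding anything. Cytosolic fluorescence means failed translocation, while vacuolar fluorescence, confirmed with FM 4-64, means diversion. An ER pool alone does not justify a pro region, since good secretors can have one.
5. If GFP reaches the vacuole and I may alter the host, I will remove Vps10 domain 1, which largely spares hydrolase sorting. I will confirm that carboxypeptidase Y stays intracellular.
6. If that raises secretion F-fold, I was losing about 1 − 1/F of the secretable product, assuming unchanged synthesis. A doubling would mean half.

I must choose afresh if the project changes. In Pichia pastoris the hybrid works well for this GFP, and any other protein, even a fluorescent one, needs all three leaders compared for yield and processing.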